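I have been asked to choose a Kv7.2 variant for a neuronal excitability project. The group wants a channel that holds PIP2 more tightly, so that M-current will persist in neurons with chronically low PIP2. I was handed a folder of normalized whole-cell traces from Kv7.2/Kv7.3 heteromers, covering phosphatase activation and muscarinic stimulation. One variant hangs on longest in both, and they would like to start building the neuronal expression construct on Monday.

I should test each candidate with and without PIP5K before choosing. The favorite may simply respond slowly while needing more PIP2, in which case chronically low PIP2 would suppress it more than wild type. With channel DNA and subunit ratios fixed, I will measure absolute current density at +40 mV and calculate the fold increase in the mean with PIP5K. I want healthy basal current and less gain than wild type. Weak current that is fully rescued, despite normal surface expression, disqualifies a candidate. Decay and recovery times go in their own columns.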